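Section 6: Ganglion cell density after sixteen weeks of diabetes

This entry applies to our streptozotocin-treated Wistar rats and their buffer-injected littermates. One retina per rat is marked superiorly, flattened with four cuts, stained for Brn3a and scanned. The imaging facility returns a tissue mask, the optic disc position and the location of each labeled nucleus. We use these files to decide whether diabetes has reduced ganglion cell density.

Most people first divide all nuclei by the mount's area. However, dissection removes uneven amounts of sparse periphery, possibly more in diabetic eyes, which raises that density and lowers totals.

1. Align the masks on the disc, superior upward, so that positions correspond.
2. Close the cuts digitally, moving nuclei with the tissue, because scattered gaps waste overlap.
3. Retain only territory present in every rat of both groups, so that trimming cannot hide cell loss.
4. Compare nuclei per square millimeter there, one value per rat. Claim nothing about the periphery, because it was excluded.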